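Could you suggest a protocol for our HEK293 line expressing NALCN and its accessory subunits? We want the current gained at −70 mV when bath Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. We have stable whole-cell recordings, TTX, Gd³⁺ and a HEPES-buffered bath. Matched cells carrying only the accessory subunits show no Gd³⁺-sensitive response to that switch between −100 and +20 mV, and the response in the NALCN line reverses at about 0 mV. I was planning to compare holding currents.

Your control cells have no Gd³⁺-sensitive response across the voltage range, and that is the detail that settles the design. Holding-current measurements can mislead in neocortical neurons, where low divalents can recruit an outward current that Gd³⁺ also blocks. That current hides NALCN near rest and drags the combined reversal far negative. Your host cells show no such current, and your NALCN response reverses where it should, so go ahead with your plan.

1. Clamp at −70 mV in 1.1 mM of each divalent and wait for a steady baseline. Leave automatic leak subtraction off, since leak is your signal. If the control recordings included TTX, keep it in every solution.
2. Average the holding current over a fixed, quiet window to obtain I(normal).
3. Switch to 0.2 mM of each divalent, let the current settle, and average an equal window to obtain I(low).
4. Return to the starting bath and confirm recovery. A deteriorating seal also produces inward current, so exclude cells that fail to recover or whose access changes substantially.
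5. Add 10 µM Gd³⁺, wait for the block to stabilize, and measure in both divalent conditions again. Do this last, because washout can be incomplete.
6. For each cell, calculate the gain as [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. A negative value means added inward current. Divide by capacitance if you want to compare cells of different sizes.
7. Interleave accessory-only cells on the same recording days, and report individual values, means and confidence intervals for both lines.

The result is your gain at −70 mV, with no scaling required. Inferring it from a more negative voltage could actually add error, because expressed NALCN can lose conductance with hyperpolarization. State that the value applies to this cell line, as native neurons may behave differently.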